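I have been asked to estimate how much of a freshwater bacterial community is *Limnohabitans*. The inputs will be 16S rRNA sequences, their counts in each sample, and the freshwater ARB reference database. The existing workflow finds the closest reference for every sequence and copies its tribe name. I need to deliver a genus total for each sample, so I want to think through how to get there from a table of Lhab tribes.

The decision that matters most is what to do with Lhab-A2. A tribe is meant to sit below genus level, but in one version of this database that tribe straddles a genus boundary. Its LimD lineage is within *Limnohabitans*, and its GKS16 lineage is related to *Polaromonas*. The likely reason is that 16S differs too little between these genera. Copying the name cannot tell me the genus even when the match is flawless.

My starting total is therefore Lhab-A1 plus Lhab-A3, both of which hold at genus level in that version. Lhab-A2 begins as Comamonadaceae with its tribe label. Lhab-A4 gets the same treatment and stays there, as realignment leaves its membership unresolved.

Placing the Lhab-A2 sequences among relatives is a workable way to go further. First I'll pull the tribe's references and add named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, since my tree can only reveal kinship with genera that are in it. LimD is defined by environmental sequences alone, so I need clones FukuN55 and PIB-25 as landmarks. Clones GKS16 and JEG.e1 will locate the other lineage.

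Next I'll align references and sample sequences afresh, all together, in MAFFT. I won't rely on ARB's own aligner, and trying more tree algorithms would not test its alignment.

My check will be a single bootstrapped tree, read sequence by sequence: LimD, GKS16, or undecided where support is weak. If I am given short amplicons, it isn't established how well this will resolve them.

Where reads span the probe sites, I'll look for agreement. LimD carries the R-BT065 and Rho-BAL47 targets, and GKS16 lacks both. I won't exclude anything from the genus on R-BT065 alone, because LimA also lacks it.

The total I hand over will be Lhab-A1, Lhab-A3 and just those Lhab-A2 sequences that earn a supported place in LimD.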